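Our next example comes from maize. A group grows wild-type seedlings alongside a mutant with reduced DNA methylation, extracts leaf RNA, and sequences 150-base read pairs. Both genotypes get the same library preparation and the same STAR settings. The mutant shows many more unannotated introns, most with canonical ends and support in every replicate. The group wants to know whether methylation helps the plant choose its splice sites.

Think about how a junction gets into that table. The aligner infers it whenever splitting a read gives the best score. Now, losing methylation can switch on transposons. Take an unspliced transposon read that differs slightly from the reference. If its second half matches a nearby copy better, STAR or HISAT2 may jump there and report an intron. The jump can have canonical ends and generous overhangs, and it can recur in every replicate. More transposon RNA therefore looks like more splicing, and stricter support thresholds won't fix it.

So we screen each sample before counting or assembling. EASTR does this in six steps.

First, extract a 100-base window centered on each of the two splice sites.

Second, align the windows permissively in minimap2, with k-mer length 3, minimizer window 2, chaining score 25, match 3, mismatch penalty 4, gap opening 12/32 and extension 2/1. If they don't align, keep the junction.

Third, take the central 30 bases of each aligned segment, and make a hybrid from the 15 exonic bases on each side of the junction. Count end-to-end genomic hits for all three with Bowtie2.

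Fourth, ask whether the similarity reaches at least seven bases on both sides of both sites, with starts offset by under 14 bases. If so, flag the junction when both segments map repeatedly or the hybrid maps contiguously.

Fifth, among the others, keep likely duplicated exons, meaning an offset of at least 43 bases and no hybrid hit. Flag the rest only when both segments have about ten hits or more.

Sixth, remove the alignments supporting flagged junctions, and screen the guide annotation too.

Now report each genotype's flagged fraction and recount distinct junctions. Only the difference that remains bears on methylation. Flags rest mainly on agreement with annotation, with little bench validation, so check that removals are mostly unannotated and inspect losses in tandem gene families.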